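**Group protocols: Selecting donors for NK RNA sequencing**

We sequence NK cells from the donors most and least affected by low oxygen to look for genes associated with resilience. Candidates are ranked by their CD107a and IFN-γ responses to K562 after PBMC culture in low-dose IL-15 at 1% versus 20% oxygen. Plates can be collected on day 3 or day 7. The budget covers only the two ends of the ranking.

1. **Rank on day 3 whole PBMCs.** By day 7, CD107a differences fade and IFN-γ reverses, probably because dividing controls make less cytokine. Late rankings could therefore select for proliferation.
2. **Divide the 1% response by the 20% response after background subtraction.** Inspect both, since weak controls inflate apparent resilience.
3. **Verify shortlisted donors by target killing.** This remains impaired after degranulation evens out.
4. **Trial both days with a division dye before ordering libraries.** The timing has only modest support, so confirm it in a few donors.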